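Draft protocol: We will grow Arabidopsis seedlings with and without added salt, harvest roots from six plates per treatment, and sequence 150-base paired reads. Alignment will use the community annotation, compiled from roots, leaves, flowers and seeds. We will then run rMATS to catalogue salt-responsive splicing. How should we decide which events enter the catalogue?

Comments: The candidates will come from an inventory much wider than the material sampled. A test of such candidates can detect changing counts without establishing that the thing named exists, probably because absent entries borrow signal from present ones that overlap them.

Here, a flower isoform could supply one path of an event while root transcripts supply the reads. I would suspect a longer list than a root annotation gives, containing both extra real events and structures that roots never make. The size of the effect in this plant needs measuring.

Because rMATS builds events from the annotation, and a strict P cutoff leaves some false ones, admission should depend on evidence for both paths. These checks are sensible, though not a validated filter.

1. On the same alignments, run the full annotation and one restricted to isoforms supported in either treatment.
2. Match events by coordinates, allowing swapped path labels, and flag those unique to the full annotation.
3. Check each whole path against root long reads, or require split reads across every defining junction, pooling treatments.
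4. Keep supported events, report each run's unsupported fraction, and confirm important ones by RT-PCR.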